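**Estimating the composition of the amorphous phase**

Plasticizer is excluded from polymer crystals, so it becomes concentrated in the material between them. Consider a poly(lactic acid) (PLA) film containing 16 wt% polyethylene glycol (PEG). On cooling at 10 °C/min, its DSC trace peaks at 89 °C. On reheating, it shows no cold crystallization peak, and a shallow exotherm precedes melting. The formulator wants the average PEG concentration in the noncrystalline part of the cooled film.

First assign a crystal form to each scan separately: here, α for cooling and α′ for whatever grows on reheating. Although neat PLA would form α′ at 89 °C, roughly 10–17% PEG brings α formation below 100 °C. The shallow exotherm marks conversion of α′ to α, but up to about ten percentage points of α′ can develop during heating with no visible peak. Treating the cooled film as α′ would inflate its crystallinity by about a third, and the estimated PEG concentration would rise too.

The reference enthalpies, in J/g with T in °C, are:

Δhα(T) = 45.7 + 0.74T − 0.0011T²

Δhα′(T) = 20.9 + 0.74T − 0.0011T²

1. Express both scans as specific heat, with the blend's liquid heat capacity as the baseline.
2. Establish the actual PLA mass fraction, w, since PEG can exude at loadings above 10%.
3. Integrate the excess from the melt to each temperature and divide by w. The result, H(T), is the heat required to melt the crystals present.
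4. Take Xα as the maximum of H(T)/Δhα(T) during cooling. The later apparent fall is attributed to rigid amorphous material.
5. For heating, add [H(T) − XαΔhα(T)]/Δhα′(T) to the fixed Xα. Beyond the exotherm, use H(T)/Δhα(T).
6. Confirm that both scans give the same H just above the glass transition. An exotherm far below 4 J/g, roughly the value for neat PLA that is a little over one-third α′, suggests that α′ is minor.
7. Calculate the PEG fraction of the noncrystalline material as (1 − w)/(1 − wXα), provided the PEG itself has not crystallized.

State the assignments and the calibration, since other calibrations yield higher crystallinities. Diffraction support for low-temperature α is narrow, so obtain X-ray patterns after cooling and during heating where possible. New α′ appears as low-angle shoulders on the α reflections.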